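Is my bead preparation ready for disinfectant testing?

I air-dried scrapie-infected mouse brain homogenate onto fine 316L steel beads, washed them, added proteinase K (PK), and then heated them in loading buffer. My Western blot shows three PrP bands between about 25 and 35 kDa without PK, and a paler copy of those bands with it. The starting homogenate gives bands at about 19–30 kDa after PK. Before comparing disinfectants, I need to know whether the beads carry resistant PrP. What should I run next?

Run beads coated with uninfected homogenate beside your infected beads, and see whether the same digestion clears them. Signal that vanishes from uninfected beads but persists on infected ones indicates resistance, even with no change in size.

PrP digested while dried onto steel can give just the paler copy you describe. The steel may shield cleavage sites, though that is unproven. Demanding the familiar 6–8 kDa drop could make you discard a good preparation and later approve a poor disinfectant.

1. Coat, dry and wash both bead sets identically. Set up each set, and each free homogenate, with and without PK.
2. Begin with 25 µg/mL PK at 37°C for 30 minutes, shaking so that the beads stay suspended.
3. Put reducing sample buffer straight into the digest to keep any released fragments. Heat for 10 minutes at 95°C and load supernatant from equal amounts of beads. It should still be treated as infectious.
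4. Use a core antibody and examine both the full-length and truncated regions.
5. Verify that both bead sets show clear PrP without PK, that both uninfected samples clear with PK, and that infected homogenate shifts. Losing a barely visible band proves little. If uninfected beads keep signal, titrate PK until they lose it.
6. With those checks passed, score surviving PrP on infected beads as resistant at either position. Expect fading, but set no required ratio.
7. Apply that rule to your disinfectants, alongside water and sodium hydroxide treatments.

To confirm seeding activity, add beads directly to a real-time quaking-induced conversion assay, at the largest load that leaves uninfected controls negative. Loss of infectivity can only be established by bioassay.

The evidence for unshifted survival is qualitative and limited to one strain, antibody and digestion condition, so let these controls define your own system. An N-terminal antibody could test whether your bands are truly full-length.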